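Put 40% pyridine on yeast to recover the heme stuck to them, and the reduced-heme signal climbs while you watch. You would credit the living yeast with too much activity, probably because damaged cells spill reducing substances.

Now give stem-cell-derived brain vessel cells, grown without serum, inflammatory cytokines at doses customary for other vessel cultures. You wanted activation, but you get holes and missing cells. Nobody knows why they are so sensitive. In each case, a standard treatment is harsh enough to create its own result.

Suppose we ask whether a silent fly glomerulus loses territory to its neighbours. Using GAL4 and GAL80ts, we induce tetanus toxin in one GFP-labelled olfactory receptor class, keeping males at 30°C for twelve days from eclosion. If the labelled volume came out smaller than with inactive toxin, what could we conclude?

Notice that the structure we measure takes a long, strong exposure. Push living material beyond its tolerance and the readout starts reporting injury. The toxin is our pyridine or cytokine, and a small glomerulus is our suspect signal. We might announce competition for territory when axons were simply breaking up. Since both explanations require active toxin, the control leaves us unable to choose.

Tetanus toxin does damage these axons, particularly in young flies and when strongly expressed, so the temperature shift is a dose to minimize. Rear at 17°C, leave the adults there about eight days, and induce at 27.5°C for roughly four. That lessens damage without guaranteeing its absence, so have someone score beading, fragmentation and loss blind. Verify silencing by imaging odor responses in projection neurons. Then compare raw volumes with inactive-toxin flies on the same schedule.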